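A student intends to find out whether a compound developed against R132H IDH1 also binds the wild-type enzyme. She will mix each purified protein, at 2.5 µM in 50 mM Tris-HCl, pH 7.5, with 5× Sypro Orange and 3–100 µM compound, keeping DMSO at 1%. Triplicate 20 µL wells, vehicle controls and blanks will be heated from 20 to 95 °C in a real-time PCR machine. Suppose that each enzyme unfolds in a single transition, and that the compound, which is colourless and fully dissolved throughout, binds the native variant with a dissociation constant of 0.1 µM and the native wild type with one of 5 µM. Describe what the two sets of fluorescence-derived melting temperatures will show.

A folded enzyme molecule waiting in its well repeatedly binds and releases compound. At 3 µM compound, the variant is mostly occupied, while the wild type is roughly one third occupied. At 100 µM, both are nearly saturated. As heating proceeds, unfolding requires giving up that binding energy, so either enzyme survives to a higher temperature before exposing its core to dye.

The dye could compete for the pocket or interact with the compound. To hide wild-type binding, however, it would have to weaken the effective affinity by roughly a hundredfold. Sypro Orange mainly binds unfolded protein, and a colourless, dissolved compound offers little scope for absorption or aggregate artefacts. Modest brightness changes would barely move a transition midpoint.

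The enzyme also experiences acidification, since Tris falls to roughly pH 6.7 by 50–55 °C. Vehicle wells share this drift. Heat and pH may alter the affinities, but are unlikely to erase binding.

Both enzymes should therefore show melting temperatures that rise with dose, with larger shifts from vehicle for R132H. The shift is approximately (RTm²/ΔH) ln(1 + free compound/Kd). Assuming an unfolding enthalpy of 400 kJ/mol and unchanged affinities, rough shifts are 5 °C rising to 15 °C for the variant, and 1 °C rising to 7 °C for wild type. The real values may be smaller, and neither series need plateau when occupancy saturates. The student should see clear wild-type binding at the higher concentrations.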